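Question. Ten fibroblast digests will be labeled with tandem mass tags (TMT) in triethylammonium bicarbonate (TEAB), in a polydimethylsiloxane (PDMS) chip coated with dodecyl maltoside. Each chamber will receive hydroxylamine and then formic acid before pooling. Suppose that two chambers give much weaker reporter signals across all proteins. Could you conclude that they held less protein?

Model answer. The closing reactions come from a tube protocol, but run here inside another material. Reagents that leave a tube unharmed may affect other walls, and any gas formed in a narrow passage can push liquid aside.

Here that liquid is the sample. A chamber that empties poorly would contribute less to the pool and be mistaken for one with less protein, so the conclusion isn't safe.

In PDMS, hydroxylamine followed by formic acid can produce bubbles and darken channels, possibly because the acid decomposes hydroxylamine. Repeat the experiment with a Tris quench, which avoids this even with TEAB present. Add one third of the reaction volume of 200 mM Tris, pH 8, shake for an hour, and then add an equal volume of 10% formic acid.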